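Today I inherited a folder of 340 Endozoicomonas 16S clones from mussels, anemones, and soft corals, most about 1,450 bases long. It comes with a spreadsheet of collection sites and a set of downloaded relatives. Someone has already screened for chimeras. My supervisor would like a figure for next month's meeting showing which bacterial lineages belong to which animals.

I am tempted to run the whole folder at once, but what would a tip represent? It would be one gene copy, and this genus can hold quite different copies in one cell. An apparent mussel lineage might just be a version that was cloned more often from mussels. Neither chimera screening nor high bootstraps would warn me.

So I need individual copies from finished genomes in my alignment. I will look for stretches that separate copies within several strains and use them to label every sequence, including the downloads. Unclear cases can wait. I will start with the type best represented among references. Perhaps a third of the sequences will drop out, so I should check which animals lose most and run another type separately if it is common.

After realigning with Hahella, I still cannot trust one tree, since something like two-thirds of splits may change with the method. I will run parsimony and likelihood with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence. My figure will show their strict consensus, highlighting host clades that span individuals and sites, even if the backbone collapses.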